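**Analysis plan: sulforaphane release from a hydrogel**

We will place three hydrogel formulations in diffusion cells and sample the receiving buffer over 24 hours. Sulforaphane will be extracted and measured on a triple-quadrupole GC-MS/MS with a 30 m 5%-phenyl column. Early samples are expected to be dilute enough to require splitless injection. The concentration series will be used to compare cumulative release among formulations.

**Rationale.** The oven will not exceed 150 °C until sulforaphane has eluted. Under an ordinary ramp, oven heat degrades it inside the column to 3-butenyl isothiocyanate (3-BITC), even with a cool inlet and transfer line. A more selective detector cannot recover that lost analyte. The behavior is known from standards on one GC-MS system. We will treat it as likely here, although its size at trace levels on our column is not established.

**Procedure.**

1. Extracts and calibrants will contain equal concentrations of the internal standard, 2,6-dimethylphenyl isothiocyanate.
2. The oven will spend 1 minute at 60 °C, rise at 10 °C/min, and remain at 150 °C for 14 minutes. We will prolong this period if needed to complete elution before bake-out.
3. Splitless injections will use a 150 °C inlet, because roughly a fifth of the analyte breaks down in an unsplit inlet at 225 °C. The cooler inlet may leave column deposits, so we will monitor check standards. If sensitivity permits, the entire series will instead use 225 °C with a 20:1 split.
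4. The transfer line will be kept at 280 °C.
5. Concentrations will come from calibrated area ratios, corrected for extraction. Cumulative release will equal the current buffer concentration times the receiver volume, plus all sulforaphane withdrawn in earlier samples.

**Condition for a faster program.** Before adopting any ramp, we will inject a working-concentration standard with internal standard in triplicate under both programs, with other settings fixed. We will follow 3-BITC at m/z 113, since sulforaphane transitions alone could miss its broad hump. The ramp will qualify only if neither program shows a hump and the ratios agree within repeatability. Otherwise, every release sample will be measured with the 150 °C hold.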